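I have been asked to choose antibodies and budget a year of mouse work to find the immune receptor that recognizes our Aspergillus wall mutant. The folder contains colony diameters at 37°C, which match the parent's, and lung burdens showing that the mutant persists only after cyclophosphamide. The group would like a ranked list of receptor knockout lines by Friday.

This whole budget assumes that the rescue was immunological. Yet cyclophosphamide can take about a degree off body temperature, and our plates never tested the nearly 38°C that mice reach at night. I could spend a year chasing heat sensitivity.

I will first compare mutant, parent and complement at each degree from 36 to 39°C, and get round-the-clock core readings with and without drug. If relative growth falls at untreated temperatures, I will test whether rescue survives warming to control levels. Precedent for cooling is slim, but the knockout order should wait for that answer.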